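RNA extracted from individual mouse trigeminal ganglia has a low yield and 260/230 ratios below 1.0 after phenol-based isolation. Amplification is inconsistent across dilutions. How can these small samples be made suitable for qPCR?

The likeliest problem is guanidine or phenol carryover inhibiting reverse transcription or PCR. I'd clean up existing samples on a low-elution-volume column, such as RNeasy MinElute or Zymo RNA Clean & Concentrator-5, and extract future ganglia this way:

1. Dissect quickly, then freeze on dry ice or use RNAlater. Pool both ganglia from a mouse if side doesn't matter.
2. Homogenize thoroughly with beads in 0.5 to 1 mL of TRIzol or QIAzol. Ganglia are fibrous, and incomplete disruption is a common cause of poor yield.
3. Add 0.2 mL chloroform per mL of reagent and spin at 12,000 g for 15 minutes at 4°C. Take the aqueous phase, staying well clear of the interface, and repeat with an equal volume of chloroform to remove residual phenol.
4. Add ethanol as the kit directs, load a micro column and treat with DNase. Include an extra ethanol-based wash and a dry spin, then elute in about 15 µL of water.
5. Quantify by fluorescence, since absorbance ratios are unreliable below roughly 20 ng/µL. Check integrity on a few samples, aiming for a RIN of 7 or above.
6. Reverse transcribe equal amounts, typically 100 to 200 ng, and dilute the cDNA five- to tenfold. Include no-RT controls and two validated reference genes.

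Without columns, reprecipitate with 10 to 20 µg glycogen, 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol at −20°C overnight. Wash twice with 75% ethanol and avoid overdrying.

To check the result, run a fivefold cDNA dilution series, expecting steps of about 2.3 cycles and 90 to 110% efficiency. Late amplification at the concentrated end indicates inhibition, so clean again or dilute. Scatter at the dilute end, especially beyond cycle 32, means too little template, so use more input or targeted preamplification. If it's erratic throughout, check melt curves and test the primers on good control cDNA. Samples that dilute linearly are generally usable even if the 260/230 remains low.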